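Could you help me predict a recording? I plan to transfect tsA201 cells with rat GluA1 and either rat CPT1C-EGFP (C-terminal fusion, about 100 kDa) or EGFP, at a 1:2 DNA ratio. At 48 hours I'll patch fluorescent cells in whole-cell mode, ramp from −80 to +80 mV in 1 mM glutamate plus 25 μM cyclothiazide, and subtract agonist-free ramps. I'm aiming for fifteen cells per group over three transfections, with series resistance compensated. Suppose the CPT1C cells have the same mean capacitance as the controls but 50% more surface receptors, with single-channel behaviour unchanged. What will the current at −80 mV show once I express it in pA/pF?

I'll start from the fact that whole-cell current is the product of receptor number, open probability, single-channel conductance and driving force. You have raised the first by half and left the channel properties alone. Glutamate at 1 mM is close to saturating, cyclothiazide suppresses most desensitisation, and polyamine block is small at −80 mV, so the subtracted current should track surface receptor number well.

I do wonder whether the EGFP attached to CPT1C could be responsible for a change. It would have to raise surface expression substantially through something that free EGFP cannot do, since your controls contain that too. Tethering it to an ER membrane protein makes this conceivable, but a tag is more likely to be neutral or to impair its partner than to create such an activity. In any case, that concerns why there are more receptors. Once I accept that there are 50% more, they carry the same current whatever put them there.

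Then I consider series resistance, because larger currents lose more driving force. As a rough example, with 2 MΩ left after compensation, a 1 nA control current costs 2 mV and a 1.5 nA current costs 3 mV. That trims the ratio only from 1.50 to about 1.48. Appreciable compression would need currents of many nanoamps or much poorer compensation, which you would see during recording.

So I expect the inward current density at −80 mV to be about 1.5 times the control value, because dividing by similar capacitances preserves the difference. If controls average −100 pA/pF, for example, the CPT1C cells should average about −150 pA/pF, with your measured means scattering around that ratio. The reversal potential and the shape of the normalised current–voltage curve should be unchanged.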